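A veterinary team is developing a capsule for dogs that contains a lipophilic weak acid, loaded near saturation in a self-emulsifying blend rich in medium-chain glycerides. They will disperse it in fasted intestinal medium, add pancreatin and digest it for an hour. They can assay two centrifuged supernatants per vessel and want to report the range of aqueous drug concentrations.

**When should they sample for the highest value?**
They should sample just before adding pancreatin. Fine droplets stay in the supernatant, so their drug counts as aqueous.

**When should they sample for the lowest?**
They should sample about 5 minutes after adding pancreatin, inhibiting lipase immediately. Early digestion can move drug into dense oil and precipitate.

**Why not use the 60-minute sample?**
Drug can partly return by then, hiding the minimum. Evidence for this timing comes from one acid and its salts, so they should check it with a pilot time course.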